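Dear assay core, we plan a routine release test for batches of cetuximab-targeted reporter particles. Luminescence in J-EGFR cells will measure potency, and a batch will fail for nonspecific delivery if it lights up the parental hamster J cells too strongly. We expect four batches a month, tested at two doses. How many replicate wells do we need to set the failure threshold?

Dear colleagues, your threshold relies on a control line known only by the gene that wasn't added to it. Everything else in a stock's genome still acts, and replication faithfully repeats its effects. Virologists meet this when a mutant and its repaired control are correct at the target gene but differ elsewhere, and the hidden differences are credited to the edit.

Here the overlooked item is probably hamster EGFR. Although cetuximab fails to bind mouse EGFR, J cells stain for the receptor and can show blockable delivery at roughly 1% of the J-EGFR level. If your particles take that route, your best-targeted batches could fail as nonspecific.

Before fixing replicate numbers, book a pilot with vehicle, particles alone, and particles plus free cetuximab on each line. We will apply the competitor an hour before dosing and throughout, trying 80 µg/mL and confirming that more inhibits no further. An isotype antibody should have no effect. We can then set the threshold and well count from blocked J-EGFR readings, accepting unblocked J cells as a substitute only if competition leaves them unchanged and the two backgrounds agree.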